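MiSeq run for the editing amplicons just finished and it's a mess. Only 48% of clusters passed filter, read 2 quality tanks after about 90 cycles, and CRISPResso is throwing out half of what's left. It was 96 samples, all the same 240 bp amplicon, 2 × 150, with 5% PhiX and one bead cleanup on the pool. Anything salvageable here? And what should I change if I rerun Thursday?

Probably quite a lot is salvageable. If your edit lies within good read 1 sequence, rerun CRISPResso on read 1 alone, with the reference shortened to match. Your reads overlap by only 60 bases, so bad read 2 tails are probably breaking the merge, and trimming them to 90 leaves no overlap. If the edit is at the far end, use trimmed read 2 instead. I'd accept samples with at least 1,000 aligned reads, around Q30 at the target, and clean untreated controls, though rare edits need more depth.

The likeliest cause is low diversity, made worse by overclustering. With one amplicon, nearly every cluster shows the same base each cycle, and 5% PhiX leaves little margin. Check the density and thumbnails in Sequencing Analysis Viewer. For Thursday, use 20 to 25% freshly denatured PhiX and aim for about 500 to 700 K/mm² on v2 chemistry, which may mean loading a third less. Quantify by qPCR if you can.

Next is primer or adapter dimer, which clusters efficiently and often survives one cleanup. Short inserts would explain both an abrupt quality drop and rejected reads, although read 1 should suffer too. Look for adapter in the discarded reads and run the pool on a TapeStation. Your library should be around 375 bp if the 240 excludes adapters. If there's a peak below 200 bp, do one or two more 0.8× bead cleanups, or gel purify, and then requantify.

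A reagent or instrument fault is least likely. If density was reasonable, the pool is clean, and the PhiX error rate also shoots up in read 2, send Illumina the run files before using another kit, as they may replace it.

Should read 1 cover the edit, you may only need to repeat the shallow samples, or skip the rerun entirely. For future libraries, primers with staggered spacers of zero to seven bases will build in diversity and let you use less PhiX.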